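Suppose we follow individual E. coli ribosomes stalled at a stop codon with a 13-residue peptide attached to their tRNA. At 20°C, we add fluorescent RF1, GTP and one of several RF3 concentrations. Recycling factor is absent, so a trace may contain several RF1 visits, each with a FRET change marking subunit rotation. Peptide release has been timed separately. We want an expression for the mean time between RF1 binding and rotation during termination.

The natural estimate adds peptide release to the plentiful later dwells, but it assumes that release is all that distinguishes a first visit. First visits also behave as though rotation is blocked until a slow activation occurs. Later visits find the ribosome already activated.

Begin with an activated ribosome. If RF3 equilibrates rapidly with dissociation constant K, its occupancy is f = [RF3]/(K + [RF3]). Rotation proceeds at k0 without RF3 and k3 with it, giving an average rate of k0(1 − f) + k3·f. Inverting gives:

τ(later) = (K + [RF3])/(k0·K + k3·[RF3])

Mean times of sequential steps add. With activation rate ka, and neglecting the roughly 0.5 s for release:

τ(first) = 1/ka + τ(later)

Saturating RF3 therefore leaves 1/ka + 1/k3. Expect about 15 s for this peptide, or 30 s for very short ones, although 1/k3 is only about 0.3 s. At 30°C, the plateau shrinks to about 1 s.

Accordingly, fit first and later visits separately, fixing k3 from the interval between productive binding of labeled RF3 and rotation. The model does not identify what physically changes during activation.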